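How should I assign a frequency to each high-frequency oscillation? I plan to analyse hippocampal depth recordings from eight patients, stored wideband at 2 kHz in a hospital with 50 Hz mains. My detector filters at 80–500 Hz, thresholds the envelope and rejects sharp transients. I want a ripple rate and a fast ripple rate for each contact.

Best answer: Most people would worry about spikes ringing in the filter, but your transient rejection already addresses that.

Notice instead that you select events through a window, and then want to measure the very quantity that defines the window. Such windows admit strong signals from just outside, especially brief ones, whose energy is spread widely. If you then look only inside, every intruder receives an inside value.

Here, a strong 65 Hz burst can put enough energy above 80 Hz to trigger detection, however steep the filter. It is a real oscillation, so transient rejection keeps it, and its filtered spectrum makes it a ripple. Something like a fifth of detections can peak below the band, so your ripple rates would run high.

Being detected at 80–500 Hz doesn't establish that an event's frequency lies there. Use the filtered trace only to find the envelope maximum. Take one second of unfiltered signal around that moment, compute a Stockwell transform, and read the power spectrum at the maximum. Search for the peak from 60 to 500 Hz, requiring a clear trough between it and slower activity. Call peaks below 80 Hz gamma, those from 80 to under 250 Hz ripples, and those at 250–500 Hz fast ripples, and report all three rates for each contact.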